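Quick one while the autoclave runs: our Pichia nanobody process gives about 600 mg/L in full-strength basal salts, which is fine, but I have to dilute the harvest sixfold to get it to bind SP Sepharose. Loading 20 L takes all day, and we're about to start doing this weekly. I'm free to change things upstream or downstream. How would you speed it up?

I'd replace SP with a salt-tolerant mixed-mode resin such as Capto MMC, which should let you load the roughly 3.3 L undiluted. Try filtered harvest at pH 4.5 to 5 on a 1 mL column, measuring breakthrough and recovery. Elution usually needs higher pH as well as salt, so start with phosphate at pH 7.5 and 0.5 M NaCl.

If recovery is poor or you'd rather keep SP:

- Half-strength basal salts should reduce the dilution needed, but confirm the titer holds. If you go to one fifth, include 5 g/L ammonium chloride from the start, even with ammonia pH control, as low nitrogen may trigger sudden proteolysis. That adds back roughly 12 mS/cm.
- Tangential flow filtration at 3 to 5 kDa lets you concentrate fivefold and diafilter with three or four volumes, leaving under a liter. Check the permeate for nanobody.
- A wider column may be enough: 5 cm diameter SP Fast Flow at 300 cm/h loads 20 L in about 3.5 hours.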